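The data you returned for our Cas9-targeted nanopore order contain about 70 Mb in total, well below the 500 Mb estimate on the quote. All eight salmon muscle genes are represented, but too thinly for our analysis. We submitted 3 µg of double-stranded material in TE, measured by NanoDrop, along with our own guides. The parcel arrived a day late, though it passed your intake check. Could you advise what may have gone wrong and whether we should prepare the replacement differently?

The likeliest cause is too little intact DNA, because NanoDrop also counts RNA and free nucleotides. Fragmentation is next, followed by inefficient guides. A day's delay in TE is unlikely to matter.

Please check any retained sample and prepare the replacement as follows:

- Measure by Qubit dsDNA assay, where a much lower reading would confirm low input. Send 5 to 10 µg, RNase treated, at 210 ng/µl or more in 10 mM Tris, pH 8.
- Check that genomic DNA is mostly above 30 kb. Otherwise, extract again gently, without vortexing.
- Test the guides on target amplicons, replace weak ones, and ideally use two per flank.

Before you send anything, we should review pore counts and occupancy to exclude a flow cell or preparation problem on our side. Please tell us if you sent amplified cDNA, whose many ends may carry adapters that tie up pores. If adapter occupancy was high, we would block those ends with terminal transferase and ddGTP before cutting.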